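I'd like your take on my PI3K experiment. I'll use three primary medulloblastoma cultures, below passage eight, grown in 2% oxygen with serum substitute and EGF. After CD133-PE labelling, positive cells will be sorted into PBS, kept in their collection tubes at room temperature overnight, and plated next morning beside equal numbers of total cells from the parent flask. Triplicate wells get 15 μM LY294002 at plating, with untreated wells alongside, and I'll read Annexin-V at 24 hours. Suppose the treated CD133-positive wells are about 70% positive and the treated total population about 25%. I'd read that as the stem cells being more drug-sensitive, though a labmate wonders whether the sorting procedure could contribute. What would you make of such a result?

Let's draw the two histories. The total cells stay in warm medium with EGF at 2% oxygen. The positive cells are labelled, sorted and then left overnight in PBS, at room temperature and in room air.

We can start with your labmate's concern. Sorting does stress primary cells, but it is brief, and alone it seems unlikely to explain a 45-point gap. The overnight wait is much more serious: many hours without glucose, protein or growth factors. If we suppose the drug arm would otherwise read 25%, losing 60% of the cells to handling takes us to 70% with no difference in sensitivity. That is quite plausible here. Annexin-V also stains cells that are already dead, and starved survivors may depend more on PI3K.

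So we can't read this as greater stem-cell sensitivity, and the likeliest explanation is the overnight hold. We should expect high Annexin-V in the untreated CD133-positive wells too, although subtracting it won't remove any sensitisation. Let's sort into complete medium, plate promptly at 2% oxygen alongside labelled, mock-sorted total cells, and allow equal recovery. Then we check viability and compare each population's drug response with its own vehicle control.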